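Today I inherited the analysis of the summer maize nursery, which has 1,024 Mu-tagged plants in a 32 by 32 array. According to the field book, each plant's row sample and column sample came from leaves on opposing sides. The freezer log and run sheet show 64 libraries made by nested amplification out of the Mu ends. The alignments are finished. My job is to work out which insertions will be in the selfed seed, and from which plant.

What would convince me that a site is germinal? Two junctions would be reassuring, but each has its own flank and repeat variant, and PCR magnifies small differences between them. A missing partner tells me little. Nor can I define a normal heterozygous count, since a well-amplified somatic insertion could outnumber a poorly amplified inherited one.

The fair comparison is an insertion against itself in another pool, where its efficiency should be about the same. Opposing leaves also represent separate lineages, so finding it in both argues against a sector.

So I will shift reverse starts left by eight bases, sum the ends without requiring both, and rescale the libraries to their mean total. Background in unrelated pools will set a low floor. Anything over it in precisely one row and one column gets assigned to that plant, even with lopsided counts. Lone-axis hits get marked probably somatic, universal ones ancestral, and other multiples go for genotyping.

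I should see correlated row and column counts and evenly spread calls. Inheritance remains an inference until I test selfed seedlings, including my weakest one-ended calls.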